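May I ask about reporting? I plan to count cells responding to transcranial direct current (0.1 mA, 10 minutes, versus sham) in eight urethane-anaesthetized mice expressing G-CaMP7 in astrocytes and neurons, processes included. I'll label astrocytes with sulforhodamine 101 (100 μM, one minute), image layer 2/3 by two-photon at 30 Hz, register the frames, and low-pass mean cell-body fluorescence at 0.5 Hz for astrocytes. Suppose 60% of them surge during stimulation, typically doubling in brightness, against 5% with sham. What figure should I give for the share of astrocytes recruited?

I'd give 60% of labelled astrocytes responding during stimulation, against 5% with sham, an excess of 55 percentage points. I do wonder about neuronal processes bleeding into your measurements, since they carry the same indicator. But sulforhodamine tells you which cell bodies are astrocytes, and those are large enough for two-photon sectioning to take most of their signal from inside. If the surrounding processes supplied, say, a fifth of the baseline fluorescence, they would have to brighten sixfold to double the total. That is far beyond ordinary neuropil fluctuations under urethane, so I'm comfortable calling these surges astrocytic. Report the 60% with a confidence interval calculated across mice.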